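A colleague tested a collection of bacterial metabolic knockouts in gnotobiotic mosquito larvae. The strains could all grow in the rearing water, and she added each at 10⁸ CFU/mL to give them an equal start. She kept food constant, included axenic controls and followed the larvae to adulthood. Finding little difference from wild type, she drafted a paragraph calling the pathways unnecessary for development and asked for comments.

The conclusion does not yet follow. Such a large inoculum can erase even a substantial defect, probably because the added cells are themselves a meal containing nutrients made in rich medium. She should repeat the whole collection at about 10³ CFU/mL, checking that wild type still supports reliable development. Her concern about unequal growth is best met by counting bacteria in the water and in washed larvae. A strain that reaches normal numbers but produces fewer adults is a metabolic candidate, and the high dose then serves to test for rescue.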